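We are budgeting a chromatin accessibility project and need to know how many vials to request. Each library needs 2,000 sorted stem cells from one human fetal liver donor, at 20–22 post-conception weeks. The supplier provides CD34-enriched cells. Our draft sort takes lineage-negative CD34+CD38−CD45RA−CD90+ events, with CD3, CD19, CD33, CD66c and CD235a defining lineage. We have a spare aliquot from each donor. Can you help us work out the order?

The natural first move is to borrow a stem cell frequency and assume that lineage exclusion costs almost nothing. However, CD66c and CD33 each label a substantial share of CD34+ cells in this tissue, perhaps over half. You could run short of cells and build libraries from an unrepresentative remnant. Settle the gate before ordering.

1. Stain the spare aliquots with each lineage antibody in a different channel. Include viability dye, CD34, CD38, CD45RA, CD90 and CD49f, plus CD201 and GPI-80 if there is room.
2. Use Fc block and run adult blood mononuclear cells as a brightness reference. Take cutoffs from fluorescence-minus-one controls made with fetal cells, whose main peak may be positive.
3. Apply asinh(x/cofactor), tuning the cofactor until background forms a single peak. Build a joint UMAP from equal numbers of live singlets per sample, checking that several donors contribute to fetal clusters.
4. Colour the CD34+CD38−CD45RA− region by each lineage marker, concentrating on where stem markers coincide. Verify this on ordinary plots for every donor, recording intensity as well as percentage for continuous staining.
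5. Work out the proportion of phenotypic stem cells lost to each exclusion. This matters most: drop CD66c and CD33 from the lineage mix, and from any bead kit, unless they cost almost none.
6. Calculate starting cells as 2,000 ÷ (gate frequency × viability × CD34 purity × recovery). Use the smallest gate you must collect, expressed as a fraction of live CD34+ cells. If it is double-negative, count it directly, because the two markers may be correlated. Divide by cells per vial and round up.

If the staining seems implausibly broad, review titration and unmixing and try another clone. The evidence for this pattern is limited and qualitative, so budget from your own pilot. Only functional tests of sorted cells can establish commitment or engraftment.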